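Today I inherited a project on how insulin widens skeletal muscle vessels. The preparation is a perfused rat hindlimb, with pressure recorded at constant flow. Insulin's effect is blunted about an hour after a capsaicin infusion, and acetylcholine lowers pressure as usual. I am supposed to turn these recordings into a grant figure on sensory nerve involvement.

I nearly accepted acetylcholine as proof of healthy endothelium. However, calcitonin gene-related peptide released by capsaicin can wipe out most stimulated nitric oxide (NO) production within an hour, with prostanoids covering the shortfall. Insulin dilation uses NO. The capsaicin evidence is mesenteric, so I must check hindlimbs.

Companion preparations will get 10 µM indomethacin (15 minutes, then maintained), sodium-substituted 70 mM KCl, and one minute of 100 nM acetylcholine. Less relaxation after capsaicin than after time-matched vehicle, with NO donor responses intact, would mean endothelial impairment. Meanwhile, my legend will say "capsaicin-sensitive" and acknowledge both routes.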